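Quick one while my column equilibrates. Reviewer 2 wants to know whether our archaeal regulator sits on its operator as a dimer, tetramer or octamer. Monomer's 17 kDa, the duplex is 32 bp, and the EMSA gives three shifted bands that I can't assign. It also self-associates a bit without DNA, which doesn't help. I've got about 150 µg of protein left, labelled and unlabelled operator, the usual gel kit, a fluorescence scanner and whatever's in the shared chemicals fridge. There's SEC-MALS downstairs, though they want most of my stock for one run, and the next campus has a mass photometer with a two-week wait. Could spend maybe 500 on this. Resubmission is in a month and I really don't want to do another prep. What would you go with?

I'd run a Ferguson analysis on your EMSA, backed by crosslinking, and book the mass photometer today. Together they should take under 50 µg. Skip SEC-MALS, which would spend your stock on a mixture that may dissociate on the column.

1. Titrate protein against labelled operator to find a condition showing all three bands. Following the DNA keeps free protein oligomers out of the readout.
2. Run that mixture on native gels of 5, 6, 7, 8 and 10% acrylamide, keeping buffer and bis ratio constant. Include native protein standards, your main purchase. Mark the dye front, scan, then stain.
3. Plot log relative mobility against gel percentage for each species, and calibrate the slopes against the standards' masses. With a roughly 20 kDa duplex, expect about 54, 88 and 156 kDa for bound dimer, tetramer and octamer. Shape biases these estimates, so a hexamer at 122 kDa could be hard to exclude.
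4. Crosslink 1 to 2 µg of protein with and without labelled operator, trying 0.01 and 0.05% glutaraldehyde for 10 minutes in HEPES. Quench with 100 mM Tris, run unheated on SDS-PAGE at 4 °C, scan, then stain. A short duplex can stay with a mildly fixed oligomer in SDS, so fluorescence may show which sizes carry operator. That's untested for your protein, so include unfixed and probe-only lanes. If no label is retained, look for stained species enriched by DNA. Allow for any retained duplex when sizing, and remember that incomplete crosslinking undercounts subunits.
5. Reserve 10 µg for mass photometry, measuring protein alone and with operator at about 10 to 50 nM. Tetramer and octamer complexes should resolve well, though the dimer complex is near the lower limit. If they dissociate on dilution, fix lightly first.

Also check whether any band contains two duplexes, since that changes the arithmetic. Mix your labelled probe with a longer unlabelled operator before adding protein. A new, slower fluorescent band indicates two DNAs in one complex.

The three bands may well be successive loading of dimers. If so, tell the reviewer that, and report which species dominates at which concentration.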